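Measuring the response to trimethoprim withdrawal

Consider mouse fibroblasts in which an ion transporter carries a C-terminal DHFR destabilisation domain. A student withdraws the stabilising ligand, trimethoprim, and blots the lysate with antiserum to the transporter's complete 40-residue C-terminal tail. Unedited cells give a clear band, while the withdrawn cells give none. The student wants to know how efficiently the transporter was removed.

Answering "completely" could mistake an invisible protein for an absent one. Antiserum to a short tail can lose all binding once that tail is extended, possibly because it needs the free terminus. Retaining every residue and denaturing the sample offer no guarantee.

Blot tagged cells kept on trimethoprim, using the antiserum and, separately, an antibody to a distant region. Look for a band about 18 kDa above the native one. Only an antibody that reveals this band can measure its decline after withdrawal. If neither reveals it, even expression remains unproven.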